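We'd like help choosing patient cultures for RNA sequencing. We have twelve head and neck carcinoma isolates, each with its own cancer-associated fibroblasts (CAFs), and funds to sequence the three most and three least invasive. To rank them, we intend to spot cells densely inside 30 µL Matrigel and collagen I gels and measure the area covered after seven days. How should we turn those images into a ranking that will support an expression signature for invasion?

Your signature depends on the ranking, and the ranking depends on gels surviving the week. Added collagen makes small gels with these dense mixed cultures contract and break up after roughly five days. An invasive isolate could be drawn into a small clump and land in your bottom three. Image analysis cannot rescue that, so switch to pure Matrigel and induce invasion with the feed.

1. Prepare a 1:1 blend of complete Endothelial Cell Growth Medium 2 and CAF-conditioned DMEM/F12 containing 10% serum. Use one batch for all isolates. Ordinary serum medium would leave you ranking small, non-invasive tumoroids.
2. Expand the cells in this blend. Endothelial medium alone supports invasion in Matrigel, but on plastic it gives spheroids without CAFs.
3. Add 30 µL of pure Matrigel, at 4 mg/mL, to each well of a 96-well imaging plate. Let it set for two hours.
4. Deliver 5,000 cells to one surface point, with replicate wells for every isolate, and feed with the blend.
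5. Record the starting spots and image again on day seven. This format gives large, invasive tumoroids on intact gels for that long.
6. Measure outgrowth beyond each starting boundary, average the replicates, and rank the isolates.

Should you specifically want a signature of invasion through collagen fibres, pilot each isolate first, because no safe collagen level has been established. Seed your mixture and pure Matrigel, include cell-free gels, and take daily whole-gel photographs in assay medium all week. Correct the preparation if empty gels fail. If damage is confined to seeded collagen gels, abandon collagen or measure before it starts. Shorten the assay if seeded Matrigel also contracts. Retain collagen if it holds while tumour cells and CAFs grow. The photographs tell you whether contraction occurs, but not why.

For the general signature you describe, rank on pure Matrigel and sequence the three at each extreme.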